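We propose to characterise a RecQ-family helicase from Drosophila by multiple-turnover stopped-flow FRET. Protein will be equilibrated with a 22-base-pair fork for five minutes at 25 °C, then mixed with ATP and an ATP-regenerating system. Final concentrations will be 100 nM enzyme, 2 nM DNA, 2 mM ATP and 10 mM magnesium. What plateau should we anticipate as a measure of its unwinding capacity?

Running out of fuel is the first thing many readers would query, and your regenerating system should prevent it. Less conspicuous is that the protein always receives its substrates in one sequence. Where an enzyme is sensitive to sequence, a perfectly repeatable endpoint can lie well below its capacity.

Yours always gets DNA before nucleotide. I can't predict its plateau, but I suspect it could read low and invite an unwarranted story about reannealing or processivity. The related yeast enzyme Hrq1, monomers included, can go from roughly 30% to roughly 70% unwinding simply by being preincubated with ATP instead. The evidence stops at that protein and the cause is open, so don't borrow its numbers.

Propose a direct comparison. Add an arm in which the fly enzyme spends five minutes at 25 °C with ATP and magnesium and is started with fork. Keep every final concentration the same, including the regenerating system. Comparing total amplitudes and rates should tell you whether order matters, and must come before any claim about capacity.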